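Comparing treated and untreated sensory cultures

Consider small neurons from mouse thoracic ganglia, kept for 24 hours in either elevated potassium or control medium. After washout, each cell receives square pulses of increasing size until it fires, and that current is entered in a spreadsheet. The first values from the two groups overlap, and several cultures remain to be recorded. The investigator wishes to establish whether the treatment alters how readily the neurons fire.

A quick verdict of "no change" would confuse the ability to fire once with normal excitability. An abrupt pulse can outrun sodium channel inactivation, so even a cell with reduced sodium current may spike at onset. Slowly rising current and repeated firing both need channels that stay available. This mechanism is an inference, but it argues for testing both in the remaining cultures.

Record within an hour of washout and hold each cell at −60 mV. Deliver ramps lasting exactly 1 s, adding 10 pA to the peak each sweep until the cell fires reliably, up to 1 nA. In the same cell, find the smallest effective 1 s square pulse (step rheobase) in 10 pA increments. Count spikes at one through four times this value, since groups may separate only at the highest multiples.

The main outcomes are ramp rheobase and the proportion firing to ramps, the latter compared by Fisher's exact test. A neuron that answers steps but no ramp is a result. Retain it as censored at the ceiling, because discarding it understates the effect.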